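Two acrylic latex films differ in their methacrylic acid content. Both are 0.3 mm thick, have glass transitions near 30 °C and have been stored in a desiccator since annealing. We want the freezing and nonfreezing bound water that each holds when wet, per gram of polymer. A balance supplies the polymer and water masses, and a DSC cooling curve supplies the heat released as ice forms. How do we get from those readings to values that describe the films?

Immerse the weighed films in excess water for about a week before they enter the pans. The reason follows from the mass balance:

Bound water = total water − (free-water peak heat ÷ crystallization enthalpy).

Water that has yet to enter the polymer freezes as free water and is subtracted. The answer therefore depends on penetration, which is probably too slow for freshly added water, even with thermal cycling. That shortcut can halve the result and leave no freezing bound peak. Seven days is an empirical choice with a narrow basis, so follow uptake by weighing duplicates daily.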